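What could a freezer and a warm water bath have in common? Take virophages, small viruses that multiply only with the help of a giant virus. Freezing a tube of them seems the obvious way to keep a stock. Yet some reportedly thaw with no infectivity left. Nobody knows why, and the tube gives no warning.

Now take the plasma used in artificial mosquito meals, which is customarily heated. Unheated plasma can raise transcript levels from Wolbachia, a bacterium living in the insect, whereas heated plasma fails to. Some ingredient has been disabled, possibly the immune proteins known as complement.

The mechanisms needn't match. In both cases, an everyday temperature treatment preserves the material but loses the property of interest. Try carrying that into this problem.

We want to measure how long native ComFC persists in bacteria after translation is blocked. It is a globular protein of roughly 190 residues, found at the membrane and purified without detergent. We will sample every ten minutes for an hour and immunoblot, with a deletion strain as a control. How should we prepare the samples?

Somewhere we must pick a temperature, and whatever can't tolerate it will be undercounted. Most of you would reach for the boiling block. That is our freezer or water bath, and the ComFC band is our infectivity. If it starts out weakened, it will sink below detection early, and we may call the protein short-lived or get no curve at all.

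You couldn't deduce it from the fold, but boiling in SDS can erase this protein's signal. The evidence is slim, and aggregation is only a plausible explanation. Unlike someone archiving a virus, though, we can simply omit the treatment. So before the time course, sonicate wild-type and deletion cells on ice with protease inhibitors, and add reducing Laemmli buffer. Let half stand at room temperature for 10–15 minutes, give half five minutes at 95 °C, and run equal amounts on one gel. Whichever yields the stronger band found only in the wild type is the preparation to use at every time point.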